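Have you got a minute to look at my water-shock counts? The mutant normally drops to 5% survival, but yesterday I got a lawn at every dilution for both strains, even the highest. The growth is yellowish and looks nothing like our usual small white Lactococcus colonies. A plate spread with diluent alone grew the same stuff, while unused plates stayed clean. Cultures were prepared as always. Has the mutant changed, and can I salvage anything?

Your diluent is almost certainly contaminated, and nothing here suggests the mutant has changed. Every tube received the same contaminant, so diluting never thinned the lawn. Tips or the spreader are less likely sources.

I'd discard the counts, since overgrowth makes any Lactococcus colonies underneath unreliable. Restreak both strains from frozen stocks and repeat with fresh sterile diluent, tips and spreaders. Replace the shock water too, especially if it shares a source, and use single-use aliquots.

While the strains grow, plate 100 µL each of old diluent, new diluent and shock water using fresh equipment. Growth from only the old diluent confirms it. If all stay clean, suspect yesterday's tubes, tips or spreader.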